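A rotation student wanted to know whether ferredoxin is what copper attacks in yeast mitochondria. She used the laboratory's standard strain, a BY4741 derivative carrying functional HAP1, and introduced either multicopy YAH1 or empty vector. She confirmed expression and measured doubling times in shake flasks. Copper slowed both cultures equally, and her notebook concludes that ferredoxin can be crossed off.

This host cannot support that conclusion. Added ferredoxin protects ordinary, Hap1-defective BY4741 from copper, but repairing HAP1 hides the benefit, leaving cells as unresponsive as W303. Spare capacity is a plausible but unproven explanation. She should repeat the comparison with the unrepaired parent alongside. In her current strain, the better test is whether a partially active ferredoxin allele increases sensitivity at a barely inhibitory dose. She should not seek a bigger signal by deleting antioxidant genes, because that can cancel the protection or make extra ferredoxin harmful.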